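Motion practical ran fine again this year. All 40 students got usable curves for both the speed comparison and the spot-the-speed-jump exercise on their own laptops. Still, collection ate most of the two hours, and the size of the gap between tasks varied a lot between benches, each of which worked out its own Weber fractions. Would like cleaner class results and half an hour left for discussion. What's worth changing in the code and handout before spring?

I'd put the Weber fraction calculation into the code and shorten collection with an adaptive procedure. Benches may be defining the jump differently. Against a steady 10, a jump from 8 to 12 scores 0.20 as deviation from the mean, 0.40 as the full step, or 0.50 as the full step over starting speed. Rerun this year's data through one script first. If the spread shrinks, it was the arithmetic.

Have the code report (final test speed − standard speed)/standard speed, at 75% correct, using the same two-interval format for both tasks. If the jump straddles the standard, students can succeed just by comparing end speeds, and the full step would make them look twice as bad, so report that separately. Use QUEST or Psi with about ten practice trials and 60 to 80 test trials per task, taking the prior and slope from this year's curves. That should need about 20 minutes. If plotting a full curve is a teaching goal, use seven levels with 20 trials each, which takes nearer 30.

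If the spread survives reanalysis, check the laptops. Drive motion by elapsed time, log dropped frames, scale the display against a bank card and set viewing distance with string. Counterbalance task order too.

In the handout, give that one definition, one worked example and a prediction to make beforehand. Allow 20 minutes for introduction and setup, 35 for collection, 20 for analysis and 30 for discussion, leaving 15 spare.

Finally, pool each student's ratio of jump to comparison threshold automatically and show the geometric mean with its confidence interval. Individual ratios will still scatter, which makes a good discussion opener.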